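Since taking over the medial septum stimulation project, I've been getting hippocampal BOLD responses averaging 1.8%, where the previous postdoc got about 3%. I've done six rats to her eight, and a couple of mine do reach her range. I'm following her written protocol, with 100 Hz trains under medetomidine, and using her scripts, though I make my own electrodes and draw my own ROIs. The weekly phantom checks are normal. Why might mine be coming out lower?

My best bet is the electrodes, with ROIs a close second. Different tip exposure, spacing or placement changes what the same current recruits, and a larger ROI dilutes percent change. With six rats against eight, chance could also explain some of the gap.

Check the ROIs first, because that takes an afternoon. Run both raw datasets through the scripts with one atlas ROI. If the gap closes, adopt that ROI. Ask, too, whether her eight excluded weak responders.

If it remains, compare tip positions in your best and worst rats, since the septum is easy to miss and your two good ones suggest inconsistent targeting or construction. Compare your electrodes with one of hers for tip geometry and saline impedance, confirm current and pulse width across a 1 kΩ series resistor, and ask whether she measured depth from skull or dura.

Also plot both datasets train by train. A prolonged first hippocampal response suggests afterdischarges and can go with larger late responses too, though that is less certain for septal stimulation. If most of her rats and only your best two show it, compare late trains among rats with the same pattern. She may simply have had more afterdischarges, and yours could be the cleaner result. Record hippocampal field potentials before raising the current to match her.

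Failing those, look at sedation. Residual isoflurane dampens responses, so match her actual washout, or allow at least 30 minutes. For the next rat, run three or four ascending currents. If placement is good and responses are graded and stable, carry on with your own controls.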